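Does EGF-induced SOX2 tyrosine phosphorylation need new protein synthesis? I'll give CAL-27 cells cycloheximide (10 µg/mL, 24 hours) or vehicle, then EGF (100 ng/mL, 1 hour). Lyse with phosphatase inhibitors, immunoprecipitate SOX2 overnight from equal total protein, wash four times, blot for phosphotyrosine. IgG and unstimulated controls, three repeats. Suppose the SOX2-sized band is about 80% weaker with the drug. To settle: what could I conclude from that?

The final band depends on how much SOX2 is present, how much is recovered and what fraction is phosphorylated. Only the last addresses the question.

SOX2 is a transcription factor that turns over on a scale of hours. During 24 hours of cycloheximide, degradation continues without replacement. A half-life of about 10 hours would alone remove 80%, and a shorter one would remove more. Loading equal total protein does not compensate, because the lysate is dominated by long-lived proteins. The treated immunoprecipitation will therefore probably start with far less SOX2, which neither the IgG nor the unstimulated control measures.

The signal must also travel from EGFR to the remaining SOX2. A day without translation can deplete receptor and other signalling components and stress the cells, so even a true fall in phosphorylation could reflect loss of existing machinery. Losses during the overnight incubation and washes are less concerning, since phosphatase inhibitors are present and both arms are handled alike.

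An 80% weaker band would show only that less phosphotyrosine signal is recovered at the size of SOX2 after prolonged cycloheximide. The likeliest explanation is loss of SOX2 itself, so a requirement for new synthesis cannot be concluded. Instead, cycloheximide should be added about 30 minutes before EGF, with translation arrest confirmed by puromycin labelling. Phosphotyrosine should be normalised to SOX2 in the same immunoprecipitate, with input SOX2 and phospho-EGFR checked alongside. Preserved EGF induction per unit of SOX2 would show that new synthesis is unnecessary.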